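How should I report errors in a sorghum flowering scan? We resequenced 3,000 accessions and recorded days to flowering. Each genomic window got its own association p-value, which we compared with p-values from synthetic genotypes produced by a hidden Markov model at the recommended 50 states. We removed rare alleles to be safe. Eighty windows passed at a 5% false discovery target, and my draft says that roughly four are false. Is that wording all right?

Best answer: For now, call the 5% nominal and say that the true rate may be higher. Hidden Markov knockoffs can overshoot when windows are tested marginally, and neither 50 states nor removing rare alleles prevents it. A plausible cause is that the knockoffs understate correlations with causal variants, giving real null windows an unfair advantage. No general correction factor is known.

I would switch to sequential regression knockoffs. Cluster tightly linked variants, then regress each dosage in turn on correlated neighbors outside its cluster and any knockoffs they already have. Its knockoff is the fitted value plus a permuted residual. Make five sets jointly, score everything identically with ancestry principal components as covariates, and repeat the selection.

Support for this choice comes from limited simulations, so test the generator and score together on your sorghum. Simulate hundreds of flowering traits with known causal variants and realistic effects, and run the full pipeline on each. Average the fraction of selected windows without a causal variant, scoring empty lists as zero. If that stays within 5%, you can multiply your new list's length by 0.05 for a rough error count.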